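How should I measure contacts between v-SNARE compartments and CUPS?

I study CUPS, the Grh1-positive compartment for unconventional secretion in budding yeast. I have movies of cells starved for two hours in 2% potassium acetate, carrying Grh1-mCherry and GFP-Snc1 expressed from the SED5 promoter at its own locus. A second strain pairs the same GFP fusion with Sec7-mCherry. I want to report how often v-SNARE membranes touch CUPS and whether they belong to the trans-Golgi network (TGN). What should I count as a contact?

Change the reporter to GFP-Snc2 before counting. At this expression level, GFP-Snc1 becomes diffuse in nearly all acetate-starved cells, so your contact frequency would approach zero however you defined a contact. Tandem GFP does not rescue it. Its paralog Snc2, for unknown reasons, stays bright on a few enlarged TGN puncta and some smaller structures.

1. Put one GFP on the N-terminus of Snc2, integrated at its own locus under the SED5 promoter. Combine it with your Grh1 marker, and keep the Snc1 strain for comparison.
2. In a second strain, pair GFP-Snc2 with Drs2 carrying three C-terminal mCherry copies. Drs2 is an integral membrane protein. Starvation lowers Golgi PI4P and releases some peripheral proteins, so Sec7 would need validation. Keep GFP on Snc2, because its mCherry fusion is dim.
3. Inspect growing cells. Snc2 should lie mainly on internal structures and large-bud necks, and there should be about five TGN puncta per cell.
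4. Image early and late within three hours of starvation. Expect Drs2 to gather into one to three larger foci.
5. Score the fraction of cells with foci in each channel, and only then measure overlap. The link between Snc2 and Drs2 rests on each overlapping the early TGN protein Tlg2, so confirm it directly.
6. Record whole-cell stacks of the Grh1 strain about every ten seconds, since contacts are transient. Fix a three-dimensional distance criterion beforehand, and report the fraction of cells meeting it along with the movie length.

Expect contacts in a minority of cells, very roughly one in ten, and collect enough fields accordingly. That expectation rests on one strain background and one medium, so check it in yours. Finally, do not conclude that diffuse Snc1 is inactive, because either paralog alone supports CUPS formation.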